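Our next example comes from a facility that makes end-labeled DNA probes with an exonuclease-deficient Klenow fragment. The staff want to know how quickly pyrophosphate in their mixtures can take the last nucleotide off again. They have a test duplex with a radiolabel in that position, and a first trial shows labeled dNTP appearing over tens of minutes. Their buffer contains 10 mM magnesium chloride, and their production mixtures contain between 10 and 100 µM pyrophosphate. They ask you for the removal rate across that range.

Run a conventional titration by hand, with magnesium and pyrophosphate together in the starting solution, and follow each reaction for as long as it takes.

When would that be bad advice? It goes wrong when you need more than roughly 5 mM pyrophosphate, because the magnesium salt comes out of solution and the enzyme sees less than you added. In that case you bring the two together only as the reaction begins, and you have about half a minute to collect data. But look at the range these people care about. It ends at 100 µM, some fiftyfold lower, with a hundred times as much magnesium as pyrophosphate. There is no precipitation deadline to beat, and free magnesium hardly changes.

First, assemble the enzyme and labeled duplex at the facility's working temperature, using enough enzyme to bind the DNA. Second, make starting solutions that give 10 mM magnesium and 0, 10, 25, 50 or 100 µM pyrophosphate. Include the matching unlabeled dNTP at about 20 µM, so that any primer that loses its label is refilled with unlabeled nucleotide and shortens no further. Third, mix, and withdraw samples into EDTA over several half-lives. Fourth, separate dNTP from DNA and calculate the fraction of label released, using the tube without added pyrophosphate to judge background. Fifth, fit each time course to a single exponential and plot the rate constants against concentration.

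If that plot curves, describe it with k = kmax[PPi]/(Kd,app + [PPi]). If it is straight, report its slope, which is kmax/Kd,app, and leave the individual constants undetermined. Either result answers the question, because you have measured the rate at the concentrations the facility actually encounters.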